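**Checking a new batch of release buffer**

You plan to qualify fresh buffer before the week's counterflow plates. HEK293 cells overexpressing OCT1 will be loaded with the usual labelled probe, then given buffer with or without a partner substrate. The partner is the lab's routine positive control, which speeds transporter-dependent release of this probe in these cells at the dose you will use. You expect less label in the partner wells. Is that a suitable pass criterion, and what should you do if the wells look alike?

The partner already has an established effect with this probe, in these cells and at this dose, so faster release is the right expectation. Direction becomes a concern with an uncharacterised pair, because some substrates slow efflux, as sumatriptan does for dobutamine in OCT1-overexpressing cells. Your control has settled that question, and it needs no fresh characterisation or direct uptake test.

Run the check as usual. Load and wash the cells, add buffer with or without the partner, and stop at the normal time. Divide the label remaining in partner wells by that in buffer-only wells. A ratio below one, within the control's customary range, shows the expected trans-stimulation.

If the wells look alike, treat that as a fault in the run. Check the buffer's pH and temperature, the partner dilution, the stop time and the condition of the cells. Then repeat with the old and new buffers side by side to see whether the batch is responsible.

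Accept the new buffer when the control gives its usual acceleration, and go ahead with the week's plates.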